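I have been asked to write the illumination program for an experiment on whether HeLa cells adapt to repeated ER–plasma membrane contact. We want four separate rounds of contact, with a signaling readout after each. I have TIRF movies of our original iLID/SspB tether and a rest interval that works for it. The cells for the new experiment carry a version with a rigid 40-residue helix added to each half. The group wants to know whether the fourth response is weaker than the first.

The usual approach would be to reuse the rest interval because the photoswitch is unchanged, but that ignores how spacer length changes recovery. Longer rigid tethers build larger contacts sooner, release them more slowly and settle further above baseline. My later pulses could land on leftover contacts, and I might mistake that carryover for adaptation.

I need a single-pulse calibration of the new construct at the intended expression and light dose. I will segment the plasma membrane partner and follow contact area fraction using non-activating light, continuing for many minutes until it flattens. Then I will fit A(t) = P + (A_peak − P)exp(−k_off·t), leaving P free. The half-time is ln2/k_off, and the residual fraction is (P − A₀)/(A_peak − A₀), with A₀ measured before stimulation.

Waiting five half-times removes about 97% of the decaying part but does nothing about P. I must therefore see baseline restored before each pulse. If that takes impractically long, I will ask to use the shorter tether, after checking that it admits the proteins our readout needs.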